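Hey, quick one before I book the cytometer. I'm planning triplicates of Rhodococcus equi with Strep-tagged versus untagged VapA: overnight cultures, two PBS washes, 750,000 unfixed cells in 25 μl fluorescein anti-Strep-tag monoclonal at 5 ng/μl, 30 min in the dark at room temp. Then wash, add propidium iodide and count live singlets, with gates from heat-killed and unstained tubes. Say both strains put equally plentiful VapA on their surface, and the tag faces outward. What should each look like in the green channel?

I start with what the antibody sees. It recognises the tag, so equal amounts of VapA should give very different signals when only one version carries an outward-facing epitope.

Could green signal instead come from antibody getting inside cells or sticking to the mycolic acid-rich envelope? These cells are unfixed and only washed in PBS, and an antibody of about 150 kDa won't cross an intact envelope. Cells leaky enough to admit it should also admit the much smaller propidium iodide and be gated out. Some surface sticking is possible, but it should be similar in both strains and would have to rival the signal from a plentiful protein to hide the difference. I think that unlikely with a washed monoclonal at 5 μg/ml, and comparing the untagged and unstained tubes will show its size.

I also wonder whether such a small volume holds enough antibody. You have 125 ng, roughly 5 × 10¹¹ molecules, or about 670,000 per cell at around 33 nM. That is an ordinary staining concentration, and 30 minutes should give substantial binding. Even if very abundant VapA prevented full saturation, the cells would still carry far more fluorescein than detection requires.

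So I expect the tagged live singlets to form a clearly brighter green population, probably one broad peak shifted well to the right. The untagged strain should sit at or just above unstained autofluorescence, despite having just as much surface VapA. I can't predict the exact fold shift, but the difference between their medians will reflect surface-accessible tagged VapA. I'd book the cytometer.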